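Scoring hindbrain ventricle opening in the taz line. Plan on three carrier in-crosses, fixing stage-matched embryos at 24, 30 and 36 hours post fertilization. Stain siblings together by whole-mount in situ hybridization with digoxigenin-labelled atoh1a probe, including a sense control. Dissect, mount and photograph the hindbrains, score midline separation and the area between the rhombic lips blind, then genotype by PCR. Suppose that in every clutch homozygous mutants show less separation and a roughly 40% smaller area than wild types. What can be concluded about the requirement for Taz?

What I'm following is a fluid-filled space that ends up as an area between two stained lines, so I want to know what survives each step. Fixation removes the pressure holding the ventricle open, hybridization shrinks and softens the tissue, and dissection and mounting can tear the roof or splay the walls. The cerebrospinal fluid and much of the depth information get left behind, while the positions of the rhombic lips largely remain.

Could that handling manufacture the difference? It would have to close mutants preferentially, by about 40% in area, in every clutch. If the length stayed the same, that would mean losing about 40% of the width, whereas uniform shrinkage would need roughly 23% extra in each dimension. Siblings are stained together and mounted before anyone knows their genotype, so shrinkage should be shared and mounting damage should mostly add scatter. Mutant tissue might be somewhat more fragile, but the walls are thick, cross-linked neuroepithelium, and selective collapse on that scale seems unlikely. Live imaging after dye injection would give the true volume, though the comparison doesn't depend on it.

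Next, the stain becomes an outline. If mutants expressed less atoh1a, could I misplace the edge? Fainter staining might shift it by a cell or so, which is small beside the width of an open ventricle. It would also tend to narrow the stained bands, making the gap look larger, and midline separation gives me an anatomical check.

I would conclude that zygotic Taz is required for normal hindbrain ventricle opening over the 24 to 36 hour window, with its loss giving reduced midline separation and a roughly 40% smaller dorsal opening in stage-matched embryos. That figure describes area in fixed specimens. The experiment leaves open which cells need Taz, whether it acts through wall shaping or fluid inflation, and whether the ventricle recovers later.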